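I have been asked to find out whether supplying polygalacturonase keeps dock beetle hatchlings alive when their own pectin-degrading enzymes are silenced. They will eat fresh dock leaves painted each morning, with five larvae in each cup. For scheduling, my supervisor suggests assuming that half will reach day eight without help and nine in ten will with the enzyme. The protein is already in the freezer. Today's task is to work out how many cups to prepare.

Would boiled enzyme simply behave like buffer? I doubt it. These larvae have trouble opening leaf cells, so a trace of exposed protein could be worth far more than its mass suggests. Sizing for 50% against 90% would leave me short for the comparison that actually tests catalysis, active against boiled.

I therefore want four coatings with one wetting agent: buffer, active enzyme, verified inactive enzyme and the same mass of albumin. Albumin's advantage over buffer will show what protein alone buys.

I will assume 70% survival for both protein controls. At 80% power and two-sided α = 0.05, n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² gives about 60 per coating for 0.7 versus 0.9, and 90 for 0.5 versus 0.7. Allowing a correlation of 0.05 among cupmates multiplies that by 1 + 4 × 0.05, making 22 cups per coating.

If boiled enzyme reaches 80%, I will need over twice as many. Little is known about how this effect varies among species, so I will pilot it before booking incubator space.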